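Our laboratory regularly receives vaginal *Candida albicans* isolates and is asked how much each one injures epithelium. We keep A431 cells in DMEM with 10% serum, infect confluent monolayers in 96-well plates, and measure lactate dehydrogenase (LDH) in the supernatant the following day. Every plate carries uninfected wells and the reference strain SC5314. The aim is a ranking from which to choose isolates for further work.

1. **Plan the infection in RPMI-1640.** Damage requires hyphae, which most vaginal isolates form poorly in serum-free DMEM. The unusually filamentous SC5314 works anyway and hides the failure.
2. Seed about 5 × 10⁴ cells per well, grow to confluence in RPMI with 10% serum, and serum-starve overnight in RPMI. Serum adds background LDH and makes even poorly filamenting isolates form hyphal clumps.
3. Replace the medium with 100 µL of serum-free, phenol red-free RPMI. Add one yeast per 100 cells in another 100 µL of the same medium. This dose suffices to separate isolates, although it may not be optimal.
4. Incubate for 24 hours at 37°C in 5% CO₂. Check for hyphae and intact uninfected monolayers, since the medium must suit both partners.
5. Centrifuge gently to settle debris, then assay the supernatant.
6. Calculate 100 × (isolate − uninfected)/(reference − uninfected), using same-plate controls to allow for plate variation. Expect roughly 10–30%.
7. Rank across independent experiments, because neither symptoms nor hyphal frequency reliably predicts damage. If only SC5314 exceeds background, question the conditions first.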